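Anyone harvesting macrophages would assume that Accutase, with its gentle reputation, leaves the cell surface alone. But use this enzyme mixture warm and for long enough, and staining for the marker CD11b drops, probably because the marker is clipped along with the cell's attachments.

Now take photosynthetic membranes from cyanobacteria. We add EDTA to pull off part of ATP synthase and release a brake on electron flow. Off come the light-harvesting antennae as well, so in dim light we underestimate the benefit. Neither reagent confines itself to the job we gave it.

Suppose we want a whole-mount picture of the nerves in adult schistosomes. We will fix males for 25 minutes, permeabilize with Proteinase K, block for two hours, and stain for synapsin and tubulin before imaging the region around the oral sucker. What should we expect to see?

Notice that we are again attacking a barrier with something indiscriminate. Whatever is exposed and easily damaged may go with it. The tegument stands where the macrophage's attachments stood, and neural epitopes are the possible bystanders. I would suspect a convincing image with too few nerves in it. And we cannot resupply epitopes as we can antennae.

In the larval cercariae, we know that Proteinase K impairs synapsin staining, probably by digesting the epitope. A mere five minutes often extinguishes neural tubulin labeling while flame cells still shine, so weak nerves can reflect loss instead of poor access. There, the answer is 2 hours in 4% formaldehyde, then 20 minutes in 1% SDS in PBS, with no protease. That recipe is not established for adults. Run it beside the digested preparation, compare nerves and flame cells separately, and choose whichever shows the nerves better.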